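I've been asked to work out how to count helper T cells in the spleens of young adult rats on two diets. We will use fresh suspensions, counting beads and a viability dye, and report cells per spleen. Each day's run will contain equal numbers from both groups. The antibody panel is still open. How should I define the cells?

Day-to-day instrument drift is the obvious worry, but balanced runs keep it from favouring either diet.

What bothers me more is letting one marker name a cell type in a species where I haven't checked it. Anything else bearing the marker joins the total. The biosensors used for the signalling protein Gs are like this: they also respond to Gq/11 activation, and so overstate Gs activity.

With a simple CD4 lymphocyte gate, my extra signal would be B cells, and a dietary effect on them could be reported as a T-cell change.

Most rat marginal zone B cells carry CD4, unlike those of mice or their follicular neighbours. Nearly half match T cells in brightness, so raising the threshold won't help. I'll require CD3 or TCRαβ together with CD4, and count CD45RA-positive, HIS57-bright marginal zone cells separately.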